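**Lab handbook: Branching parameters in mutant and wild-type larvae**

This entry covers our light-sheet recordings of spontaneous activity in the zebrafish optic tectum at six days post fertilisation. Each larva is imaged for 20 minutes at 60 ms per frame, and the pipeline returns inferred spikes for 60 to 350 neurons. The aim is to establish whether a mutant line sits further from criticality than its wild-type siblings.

Compare all larvae at the same, sufficiently large neuron count.

1. Estimate m from summed spikes by fitting the lag-k regression slopes to r_k = b·m^k, using many random subsets of several sizes. Fixed subsets in slow frames underestimate m, severely below about 100 neurons, so using every cell penalises low-yield larvae.
2. Plot m against size and, blind to genotype, pick a count on the plateau. Our provisional minimum of 125 rests on one model and needs this check.
3. Average repeated draws at that count, so that sampling is comparable.
4. Exclude and report larvae with fewer cells, because very small counts distort m unevenly even when matched.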